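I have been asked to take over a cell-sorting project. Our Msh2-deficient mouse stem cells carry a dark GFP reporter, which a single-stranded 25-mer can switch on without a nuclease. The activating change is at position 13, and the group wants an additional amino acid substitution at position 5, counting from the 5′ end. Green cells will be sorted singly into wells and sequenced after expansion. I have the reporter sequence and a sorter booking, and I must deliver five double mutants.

My gate will see only the central change, just as drug selection would. As few as eight nucleotides of the oligo may reach the genome, and the first six to eight are apparently removed by an endonuclease after annealing. With a plain backbone, I should expect roughly nine in ten green clones to lack the substitution.

First, I will make position 13 a locked nucleic acid (LNA) and leave position 5 as ordinary DNA.

Second, and most importantly, I will put phosphorothioates on the three linkages from the outer change, k, to k+3. For me, those are 5–6, 6–7 and 7–8, with phosphodiesters everywhere else. That should let most clones keep both changes. Capping the 5′ end might give more green cells, but it cannot stop an internal cut. A block from 8 to 11 would lose about half, probably through the exposed bonds beside my mutation.

Third, if a redesign moves the substitution into the 3′ arm, I will make that base an LNA instead, because exonucleases seem to trim that arm before annealing. I will add no LNA further out, since it can sharply reduce editing.

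Fourth, I will pilot protected and plain oligos together, measuring green clones per input cell and the fraction p with both changes, then comparing their product. I need plenty of cells because a 5′ mismatch lowers yield even without mismatch repair.

Fifth, I will choose n so that Binomial(n, p) gives at least five successes with 95% probability. Ten surviving clones suffice at p = 0.7, whereas p = 0.45 requires eighteen. I will keep spare wells.

This protection rests on one position at one locus, so my own p governs the plan. I will not assume it transfers to nuclease-induced breaks, or to repair-proficient cells, where the extra mismatch usually gets both changes removed.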